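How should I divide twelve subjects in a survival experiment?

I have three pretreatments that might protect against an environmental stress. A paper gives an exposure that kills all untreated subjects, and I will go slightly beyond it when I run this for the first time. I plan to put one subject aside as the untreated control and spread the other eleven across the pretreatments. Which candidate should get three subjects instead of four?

A report that all untreated subjects died may rest on a single subject, and a repeat can leave a large share alive even under slightly harsher conditions. Your layout would credit those natural survivors to whichever pretreatment they happened to receive.

Look up how many untreated subjects were tested near your exposure. If all n died, survival could still be as high as 1 − 0.05^(1/n), the one-sided 95% upper limit. That is 95% for one subject and 63% for three, before allowing for differences between laboratories. If n is missing, the baseline is unverified.

Until it is verified, assume that some controls will live. Choose your best candidate, then randomize six subjects to it and six to control. Expose them together and compare them with Fisher's exact test. Even this detects only very large effects, since distinguishing 90% survival from 50% needs about 26 per group.

Choose an injury measure beforehand and apply it to both groups, because healthy-looking survivors can be damaged. Above all, do not read a few survivors beside one dead control as protection.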